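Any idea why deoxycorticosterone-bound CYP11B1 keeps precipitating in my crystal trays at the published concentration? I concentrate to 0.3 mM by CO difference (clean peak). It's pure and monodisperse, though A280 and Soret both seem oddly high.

Your protein is probably much more concentrated than 0.3 mM. Dithionite only partly reduces CYP11B1, even with saturating steroid, and unreduced enzyme can't bind CO, so the assay reads low even when the peak looks clean. High A280 and Soret readings both point that way.

Scan a 50-fold dilution without dithionite, keeping deoxycorticosterone at 400 µM. Blank against matching buffer, since the steroid absorbs in the UV. Confirm the Soret is fully high spin and use 96 mM⁻¹ cm⁻¹ at 393 nm, where a true 0.3 mM stock should give about 0.58 in a 1 cm cell. If it reads well above that, dilute accordingly. A pyridine hemochrome assay (34.7 mM⁻¹ cm⁻¹ at 557 nm, reduced) will settle the total heme. Check how the published concentration was measured, too, and match that method.

For a better CO reading, use steroid-free enzyme with 5 mM Cymal-5, which allows full conversion of the wild type. Check the absolute spectrum for unreduced enzyme near 392 nm and for P420.

If the concentration holds up, suspect detergent accumulating in the concentrator, or excess steroid coming out of solution. Concentrating from a stronger column pool limits the first, and a protein-free drop with the same steroid and solvent reveals the second.

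For the next tray, try the current stock at full, half and one-third strength against the published precipitant and a couple of lower levels. Dilute with steroid-containing buffer to keep the site occupied. If you get only clear drops and precipitate, screen finely between them and seed from any microcrystals.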